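When does a faint signal mean that little is happening?

In BioID, an enzyme fused to one protein tags its neighbours with biotin. To be detected, a protein must both lie nearby and accept the tag. Some accept it poorly, possibly for lack of exposed lysines, so true neighbours go unlisted.

Embryologists map retinoic acid signalling by staining for RNA from a responsive gene. In the late chick tailbud, the customary gene barely responds while another reveals active signalling, possibly because different receptors control them. Both methods depend on something besides the property being sought.

**Exercise**

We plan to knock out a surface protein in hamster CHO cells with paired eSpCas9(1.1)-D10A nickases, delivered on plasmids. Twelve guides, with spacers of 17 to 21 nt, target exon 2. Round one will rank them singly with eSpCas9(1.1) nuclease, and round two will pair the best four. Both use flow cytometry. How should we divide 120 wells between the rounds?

**Solution**

Round one sets a requirement that the final job lacks, and replication cannot recover candidates that consistently fail it. Useful nicking corresponds to proximity or signalling, and cutting both strands unaided corresponds to accepting biotin or activating one particular gene. In human cells, poor nuclease guides can pair well, perhaps because D10A needs only the HNH cutting domain, or because a strong partner compensates. Suspect that this shortlist would lose good guides in hamster cells too.

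Spend the wells on the nickase, excluding no guide for its length or nuclease activity. List opposite-strand pairs with outward-facing PAMs, up to about 100 bp apart. Three independent replicates allow 27 pairs, twelve single-guide controls and a non-targeting control, at constant total DNA. Rank pairs by day-10 knockout, minus background, divided by the day-3 transfected fraction.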